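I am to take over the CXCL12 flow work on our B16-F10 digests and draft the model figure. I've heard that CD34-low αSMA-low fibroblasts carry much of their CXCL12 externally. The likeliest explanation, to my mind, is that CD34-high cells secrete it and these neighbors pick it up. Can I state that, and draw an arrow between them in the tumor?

No, I can't present that as a finding. What I can say is that, in these digests, CD34-low αSMA-low cells stain brightly after brefeldin A and permeabilization, that most of this signal is on their surface, and that Cxcl12 transcript is enriched in CD34-high cells.

Capture would fit, but so would cells retaining their own product. Enrichment in one subset doesn't mean the other makes none. My arrow would also place the surface pool in the living tumor, when the binding might happen during warm processing.

So I'll divide each digest and stain one portion cold and intact, the other permeabilized, with one antibody and a background control apiece. The permeabilized portion alone would just score both subsets as high. I'll also sort the subsets for Cxcl12 qPCR next to a known producer. Ample transcript would keep the CD34-low αSMA-low cells in the running as producers.

The arrow stays out of the figure. I'll label those cells "surface-associated CXCL12 after digestion" and let the transcript evidence decide whether I also call them producers.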